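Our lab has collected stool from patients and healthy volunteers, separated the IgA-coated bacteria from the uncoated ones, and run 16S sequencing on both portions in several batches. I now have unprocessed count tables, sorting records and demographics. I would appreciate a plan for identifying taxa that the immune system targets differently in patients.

Your most important extra variable is how unevenly each person's two portions were sequenced. Rarefying equalizes the totals, yet the original gap can persist in the scores and pass for disease biology. Its typical size and direction are unknown, so measure its influence in your cohort.

First, store log2(coated reads / uncoated reads) from the untouched tables as rel_depth, and graph it by diagnosis and batch. Adjustment only works if patients and volunteers overlap.

Next, rarefy and filter sparse taxa within batches. With pos and neg as coated and uncoated proportions plus a pseudocount, the IgA index is −(log pos − log neg) / (log pos + log neg).

Run a Euclidean PERMANOVA on those profiles, entering batch and rel_depth ahead of diagnosis and restricting permutations to within batches. For individual taxa, use index ~ diagnosis + rel_depth + batch + age + sex, with false discovery correction and bootstrapping.

Finally, be wary of findings that fail once zeros are excluded or among people with similar imbalance. Real coating differences could also produce imbalance, so consult your sorting records and publish both adjusted and unadjusted estimates.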